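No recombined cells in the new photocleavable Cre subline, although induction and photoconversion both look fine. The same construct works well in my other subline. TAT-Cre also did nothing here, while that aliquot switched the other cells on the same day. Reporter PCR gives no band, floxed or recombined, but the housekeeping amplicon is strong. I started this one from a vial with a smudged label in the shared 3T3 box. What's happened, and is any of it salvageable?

Your subline almost certainly lacks the reporter, most likely because the smudged vial held parental 3T3s or someone else's line. An unrecombined reporter should still give the floxed band, and its absence also explains why TAT-Cre failed. Loss of the reporter during selection or cloning is less likely, and silencing would leave the PCR positive.

1. Repeat the PCR with your working subline as a positive control, adding a primer pair inside the reporter's fluorescent protein gene. This rules out a failed assay or a lost primer site.
2. Include DNA from the original thaw, if you kept any. A negative means the wrong vial, while a positive means the reporter was lost later and you can rederive from those cells.
3. To check that the Cre side is usable, transiently transfect a floxed-stop reporter, then induce and illuminate, keeping a dark control.

If that works, you could salvage the line by adding the reporter stably, but it would need mycoplasma testing and mouse STR profiling, and even that may not reveal what else a previous owner put into it.

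I would instead put the construct into a verified reporter stock, checking that it switches with TAT-Cre first, and use your working subline meanwhile. Set aside any vials frozen from this one, and warn whoever shares the box.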